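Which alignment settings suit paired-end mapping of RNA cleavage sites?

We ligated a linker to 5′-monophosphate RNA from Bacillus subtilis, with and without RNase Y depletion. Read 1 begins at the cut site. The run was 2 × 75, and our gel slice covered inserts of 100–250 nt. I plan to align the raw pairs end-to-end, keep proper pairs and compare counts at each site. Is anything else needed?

Yes, check whether the mates run off the ends of their inserts. A gel slice can carry molecules far below its nominal range, potentially enough to cost you half the data. With inserts under 75 nt, both mates enter adapter, and your pipeline could erase sites that yield short fragments.

Plot where adapter appears in read 1, using mate overlap to corroborate the lengths. Remove 3′ adapter from both mates and realign, allowing complete overlap and keeping pairs that needed no trimming. Never clip the beginning of read 1, since that marks the cleavage.

For unplaced pairs, take read 1 alone and peel bases off its end until it matches perfectly. Go no lower than about 14–16 nt, and use shuffled reads to judge false placements.

Compare your conditions separately for full-length reads, adapter-verified short inserts and other salvaged prefixes, counting by strand with weight 1/n for n tied hits. These groups can highlight different sites. If you find little adapter and nearly every pair already aligns, skip the salvage.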